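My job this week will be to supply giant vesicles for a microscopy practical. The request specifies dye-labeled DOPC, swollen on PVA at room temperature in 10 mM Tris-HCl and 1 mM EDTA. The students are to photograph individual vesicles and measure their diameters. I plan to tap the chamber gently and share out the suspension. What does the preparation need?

The students need vesicles that float apart, so I should think about whether tapping will deliver those. It fails for DOPC on PVA in PBS or in HEPES with 150 mM NaCl. At that salt level the membranes grow as hemispheres packed together on the film, and a knock brings them off in clumps. For such a request I would use a light lipid load and gently pipette 200 µl up and down just above it.

My buffer is only 10 mM Tris-HCl and 1 mM EDTA, with no added NaCl. In that solution DOPC grows as separate, closed spheres, and tapping frees them singly. Whatever the explanation for salt's effect, it has no bearing on this batch.

So I need only the ordinary schedule. I'll spread the lipid evenly, give it at least two hours under vacuum, and swell it for about an hour in 1 ml. Meanwhile I'll coat the viewing chambers with 3 mg/ml beta-casein. Then I'll tap gently, as planned, and hand out the vesicles with a cut tip.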